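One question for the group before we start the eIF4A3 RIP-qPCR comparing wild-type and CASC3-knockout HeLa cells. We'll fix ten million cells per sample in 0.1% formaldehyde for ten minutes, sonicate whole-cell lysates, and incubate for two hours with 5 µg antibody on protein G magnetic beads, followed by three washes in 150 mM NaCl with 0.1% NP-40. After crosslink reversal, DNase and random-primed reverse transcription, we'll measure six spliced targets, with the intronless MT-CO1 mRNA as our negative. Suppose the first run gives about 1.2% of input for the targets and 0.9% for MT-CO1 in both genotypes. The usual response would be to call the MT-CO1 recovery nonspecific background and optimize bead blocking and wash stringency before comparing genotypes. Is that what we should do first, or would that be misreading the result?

We should begin with where MT-CO1 mRNA is when we fix the cells. It is made and translated inside mitochondria, never meets the spliceosome, and is separated from eIF4A3 by two membranes. Real binding in the living cell is therefore an implausible explanation, and our targets are only about 1.3 times above a legitimate negative.

Sonication then breaks that separation. During the two-hour incubation, MT-CO1 could stick to beads or antibody, become trapped in aggregates, or associate with eIF4A3 complexes in the lysate. The last would matter because blocking the beads would not prevent it. However, eIF4A3 alone binds RNA weakly, and its stable grip depends on ATP and partners normally assembled during splicing. Any association formed after lysis should also lack crosslinks, provided the fixative was quenched or removed, so harsher washing is still the appropriate remedy.

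Our washes, at 150 mM NaCl and 0.1% NP-40, are gentle enough to leave much of this material behind. Could stronger ones strip the real signal too? Light fixation will capture only some contacts, but assembled exon junction cores are quite salt-stable, so we have room to increase stringency.

After elution, any mitochondrial DNA surviving the DNase would amplify just like MT-CO1 cDNA, since no primer pair can span a splice junction. That could inflate the negative selectively, although the transcript is abundant and DNase treatment makes this a less likely explanation. Abundance itself is already accounted for when we express recovery as a percentage of input. Nor can we read the matching genotypes as evidence that CASC3 is dispensable, because shared background could conceal a difference.

I am fairly confident that the usual reading is right. We should optimize blocking and wash stringency first, including an IgG pulldown to track sticking and a no-RT reaction for MT-CO1 to exclude DNA, and compare genotypes once the spliced targets stand clearly above the negative.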